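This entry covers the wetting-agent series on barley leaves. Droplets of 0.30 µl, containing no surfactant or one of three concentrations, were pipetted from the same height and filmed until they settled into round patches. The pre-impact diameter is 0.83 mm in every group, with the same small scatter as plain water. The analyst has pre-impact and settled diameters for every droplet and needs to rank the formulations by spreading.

These data come from two frames per droplet, one giving the diameter in flight, D₀, and the other the settled diameter, D. Their ratio can mislead when pipetting traps air in surfactant solutions, because bubbles enlarge D₀ without adding liquid. In this series, D₀ is the size that the dispensed volume predicts, so the ordinary spreading factor applies.

1. Record the agreement. A 0.30 µl sphere has a diameter of (6V/π)^(1/3) = 0.83 mm, matching every group. This tells later readers that the denominator represents liquid.
2. Take D at the same time after settling for all droplets, so that no formulation gets longer to spread.
3. Calculate β = D/D₀ for each droplet. No correction is needed, because the diameters are not inflated.
4. Rank the formulations by mean β and give the uncertainty. With equal starting sizes and round patches, a larger β means a larger wetted area.
5. Report the change between successive concentrations, because extra surfactant may bring little benefit. State that the ranking describes single droplets on barley, since field spraying also involves atomisation and retention.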